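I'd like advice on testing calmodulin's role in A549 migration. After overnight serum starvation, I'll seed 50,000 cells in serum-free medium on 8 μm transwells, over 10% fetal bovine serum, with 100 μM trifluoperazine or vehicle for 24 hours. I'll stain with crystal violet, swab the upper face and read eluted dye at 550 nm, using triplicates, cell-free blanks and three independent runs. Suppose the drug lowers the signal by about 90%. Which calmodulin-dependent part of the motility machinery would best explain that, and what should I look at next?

The obvious reading is that blocking calmodulin reduces myosin light chain kinase activity and hence contraction. However, crystal violet only reports cells attached beneath the membrane, so death also lowers the signal. Trifluoperazine is a cationic amphiphile that damages lysosomes and membranes, typically killing cultured cells at roughly 10–30 μM over a day. You would be giving starved cells 100 μM, with little serum on their side to bind it.

Measure viability under matched conditions, titrate roughly 1–10 μM, and shorten the assay. Examine myosin light chain phosphorylation if migration falls while cells stay healthy. As designed, the 90% drop would most likely reflect killing and would implicate no particular motility pathway.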